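A knockout rescued with a "tissue-specific" transgene can still express the gene in the cells you want to study. This happens in the gut-corrected cystic fibrosis mouse, Cftr(tm1Unc) Tg(FABP-hCFTR), which carries human CFTR under an intestinal promoter. Its bone marrow-derived macrophages lack mouse Cftr RNA but express transgene RNA at roughly the level of Cftr RNA in wild-type cells, and they contain CFTR protein. Genotyping and mouse-specific RT-PCR confirm the knockout while missing this expression. Comparing these macrophages with wild type therefore compares two CFTR-expressing populations, and a normal response cannot show that CFTR is dispensable, however large the groups.

1. Check the differentiated macrophages themselves. Run RT-PCR on DNase-treated RNA from knockout and wild-type cells side by side, using primers that detect both mouse and human CFTR, and sequence the products. Human sequence in the knockout shows transgene expression, provided a control without reverse transcriptase is blank, since leftover transgene DNA could also amplify.

2. To test what CFTR does in macrophages, first try donors without the rescue transgene, such as Cftr-null, F508del or G551D mice. Make sure the line is not also gut-corrected. This removes the transgene as a confound, but does not guarantee an inflammatory phenotype. Start on a small scale, because complete knockouts often die early from intestinal obstruction.

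3. Interpret existing gut-corrected data with the transgene in mind. After bacterial lipopolysaccharide (LPS), these macrophages give largely wild-type cytokine responses and secrete less TNF-α than wild type, whereas monocyte-derived macrophages from patients secrete more than those from healthy controls. A possible reason is that human CFTR substitutes for the mouse protein and masks hyperinflammation, although simple replacement would not explain the lower TNF-α. Differences in species, cell source or culture conditions could also account for the mismatch. Either way, do not treat the mouse results as data from CFTR-deficient cells.

Expression occurs in cultured bone marrow-derived macrophages from separate colonies of this strain and appears to extend to alveolar macrophages. Its extent in other cells outside the gut or in other rescue strains isn't established, nor is its effect in vivo. The strain remains a reasonable choice where the relevant cells have been shown to lack both species' CFTR. By default, assume its macrophages express human CFTR, and plan macrophage loss-of-function experiments around donors without the transgene.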